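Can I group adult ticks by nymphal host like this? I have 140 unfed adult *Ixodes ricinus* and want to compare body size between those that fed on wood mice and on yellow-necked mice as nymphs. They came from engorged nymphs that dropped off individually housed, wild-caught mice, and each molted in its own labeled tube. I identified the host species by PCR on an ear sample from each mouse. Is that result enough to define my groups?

Yes, use those labels as they stand.

Assigning a nymphal host becomes a problem when you catch an adult on vegetation and infer its history from DNA left in its gut. Blood from the larval meal can remain detectable after two molts, roughly as often as blood from the nymphal meal. A lone host could then come from either stage, and a pair could represent both. Findings differ among labs, so anyone relying on gut remnants should test for this in ticks with known feeding histories.

Your nymphs came off known animals, and your PCR was run on the mice themselves. Whatever a tick ate as a larva cannot change the species identified from an ear sample. You have direct evidence of the nymphal host.

Match each tube to its mouse, assign the mouse's species to that tick, and compare sizes as planned. Include tick sex in the model, since females are larger, and add mouse identity as a random effect, because ticks from the same animal are not independent.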